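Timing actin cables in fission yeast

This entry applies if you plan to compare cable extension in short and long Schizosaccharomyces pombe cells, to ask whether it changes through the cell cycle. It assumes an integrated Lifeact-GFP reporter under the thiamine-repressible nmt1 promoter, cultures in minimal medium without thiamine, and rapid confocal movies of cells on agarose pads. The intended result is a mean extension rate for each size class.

1. Settle the reporter dose before comparing cells. Actin-binding probes can disturb actin when abundant. In Aspergillus nidulans, ectopic alcA-driven Lifeact can slow cables about sixfold on glycerol. Treat similar interference as a possibility to test in this yeast.

2. Prepare cultures with clearly different expression, using graded thiamine or weaker nmt1 variants. The Aspergillus medium of 2% threonine plus 0.01% glucose acts through alcA regulation and should not be assumed to work here.

3. Find the lowest expression that permits tracking. Compare brightness at fixed settings so that it reflects probe amount. Normal growth is insufficient reassurance, because disturbed cables can occur in healthy-looking cultures.

4. Film that culture and a second dose at the same temperature. Calculate extension as length gained over time, using only cables in focus, since an end leaving the plane gives a false length.

5. Keep any reference marker in a separate strain. If Lifeact stabilizes a cable, both labels on it will report the same slow rate.

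6. Compare doses within each size class. If rates agree, proceed at the lower dose. If dimmer cables are faster and shorter, discard the brighter condition and confirm with weaker expression or another marker before interpreting the cell cycle.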